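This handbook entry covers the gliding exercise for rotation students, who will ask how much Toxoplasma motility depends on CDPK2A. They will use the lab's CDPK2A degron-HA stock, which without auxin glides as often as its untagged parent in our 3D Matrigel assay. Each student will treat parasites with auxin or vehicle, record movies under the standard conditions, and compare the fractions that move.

1. Check the stock's description. A tag can conceal a depletion effect when it already impairs gliding, as happens in a CDPK2A mNeonGreen-degron line. This stock starts at the parental level in this very assay, so that concern does not apply.
2. Treat with 500 µM IAA or vehicle for 3 hours, and immunoblot for HA to confirm depletion.
3. Score the fraction moving in at least three biological replicates, because speed misses the defect.
4. Report the auxin-versus-vehicle difference as the effect of depleting CDPK2A.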